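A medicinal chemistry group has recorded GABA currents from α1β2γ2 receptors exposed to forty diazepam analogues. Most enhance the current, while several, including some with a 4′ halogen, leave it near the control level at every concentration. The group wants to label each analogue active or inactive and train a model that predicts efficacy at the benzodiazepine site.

Consider how each training label arises. If the benzodiazepine site scales current by P and an inhibitory site independently scales it by H, the recording reports P × H. A value of 1 fits both inactivity and cancellation, which is especially plausible with 4′ halogens. Flumazenil sets P to 1, leaving:

H = I(GABA + flumazenil + analogue) / I(GABA + flumazenil)

Before training, therefore, repeat every flat curve over 1–3000 nM in 3 µM flumazenil, correcting for rundown. If H falls reproducibly below 1 as concentration rises, replace "inactive" with "consistent with opposing actions."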